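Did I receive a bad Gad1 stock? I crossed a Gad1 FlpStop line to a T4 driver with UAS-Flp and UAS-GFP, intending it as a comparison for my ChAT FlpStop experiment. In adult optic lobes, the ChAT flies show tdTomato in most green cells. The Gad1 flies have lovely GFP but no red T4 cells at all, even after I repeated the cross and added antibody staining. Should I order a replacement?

A UAS reporter inside a gene can remain completely dark in cells that do not use that gene, even with GAL4 and Flp present. T4 neurons are cholinergic, so I would expect red cells with ChAT and few or none with Gad1. Silencing is the suspected cause, though unproven. Your ChAT cross already validates the driver and Flp. Before reordering, cross the Gad1 allele to nSyb-GAL4 with UAS-Flp. If a reproducible subset of neurons turns red, the stock works and your zero is valid. Suspect the stock or cross if that also stays dark.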